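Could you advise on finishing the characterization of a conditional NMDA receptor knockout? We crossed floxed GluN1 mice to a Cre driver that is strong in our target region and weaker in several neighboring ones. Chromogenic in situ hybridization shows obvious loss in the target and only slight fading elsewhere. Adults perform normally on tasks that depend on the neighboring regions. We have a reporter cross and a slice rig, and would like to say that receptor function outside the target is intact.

Score individual neurons for NMDA currents before calling any Cre-expressing region intact. Deletion happens cell by cell, and a nonlinear stain can remain dark when roughly half the neurons have lost their currents. The others may be enough for your tasks. Evidence for that rough figure is thin, so measure your own line.

1. Map the regions at risk with your reporter. Its counts may overstate deletion, since labeling takes one recombination event and a knockout takes two.
2. Prepare slices from several knockouts and floxed controls at the age of behavioral testing. Sample each relevant layer and subfield separately, because loss can differ sharply between them.
3. Hold neurons near −77 mV in magnesium-free solution with 15 µM glycine and GABA receptor blockers, and record spontaneous excitatory currents.
4. Apply 20 µM NBQX. Call a cell positive if slow events remain and 50 µM D-AP5 then removes them. Call it negative if it had only fast events and NBQX silences them. This individual verdict matters most, since a group average cannot separate complete loss in some cells from partial loss in all.
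5. Verify that essentially every control cell is positive and that negative cells had clear events before the drug. The twenty largest events over two minutes should rise and decay faster in negative cells.
6. Report negative cells over cells tested, the number of mice, and an exact binomial interval, allowing for clustering within animals. For a 95% margin d and expected fraction p, plan on about 3.84p(1−p)/d² independent cells. With p = 0.5 and d = 0.15, that is 43.

The result applies to synaptic receptors. If you cannot record, say that the slight mRNA reduction is consistent with mosaic deletion, and that a substantial fraction of neurons may lack functional receptors, which was not tested. Describe the behavior separately as preserved task performance.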